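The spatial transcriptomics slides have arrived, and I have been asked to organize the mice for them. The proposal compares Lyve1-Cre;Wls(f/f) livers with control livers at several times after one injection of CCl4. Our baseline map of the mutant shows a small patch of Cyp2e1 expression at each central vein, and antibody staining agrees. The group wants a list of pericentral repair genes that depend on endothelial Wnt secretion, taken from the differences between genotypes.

My main concern is whether both genotypes will have a lesion. With endothelial Wls absent before dosing, a single CCl4 injection can leave no detectable damage, Cyp2e1 patches notwithstanding. I would then be mapping injured controls against uninjured mutants, and ordinary wound responses would appear to depend on Wnt. No normalization could recover a repair process that never took place.

I will therefore propose this design.

1. We will use Cdh5-CreERT2;Wls(f/f) animals, left uninduced until after dosing so that they start with normal zonation.
2. They and Cre-only controls will receive CCl4 on day 0 and then tamoxifen once daily for three days.
3. We will also map both genotypes given tamoxifen alone. This baseline matters because falling glutamine synthetase (GS) or Cyp2e1 can mean either gene deletion or cell death.
4. Before using any slides, I will check that ALT/AST rose similarly on day 2, and that tissue from days 3–5 shows comparable lesions and perivenous F4/80-positive cells. Unequal damage would prevent me from assigning later differences to repair alone.
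5. We will map livers from about days 5, 7 and 15, staining adjacent sections for GS, Cyp2e1 and E-cadherin. I will compare each genotype with its baseline before comparing their responses.

Controls ought to have nearly recovered by day 7. In day 15 mutants, I expect scarcely any GS, a restricted Cyp2e1 domain and E-cadherin beside the veins. Early E-cadherin spread is normal, so I will flag it only if it lingers. Even with spatial data, this broad driver cannot separate sinusoidal from central vein Wnt contributions.

If the group prefers the original line, I will request a small injury pilot with an earlier bleed, since the evidence for protection is sparse. Any substitute zonation mutant needs its own injury measurements too, because some are partly protected and others are not protected at all.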